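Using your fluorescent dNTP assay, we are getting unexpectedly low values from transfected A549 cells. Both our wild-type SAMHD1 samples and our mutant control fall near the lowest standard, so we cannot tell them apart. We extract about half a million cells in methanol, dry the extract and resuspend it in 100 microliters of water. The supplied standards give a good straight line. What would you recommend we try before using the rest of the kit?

My best bet is that the extracts are too dilute. Half a million cells may yield only a few to a few tens of picomoles of each dNTP, which can put a 100 microliter extract near the bottom of the curve.

I would run one small pilot:

1. Extract about two million untransfected cells and resuspend in 50 microliters, making the sample eight times more concentrated. Harvest at 50 to 70% confluence, since dNTP pools shrink as growth slows. Wash quickly, extract in cold 60% methanol, heat at 95°C for three minutes, clarify and dry.
2. Assay this neat and at twofold and fourfold dilutions. The corrected values should agree.
3. Spike a midrange standard into both the new extract and an old one, because clean standards cannot reveal sample interference. Aim for roughly 80 to 120% recovery.

Good recovery with a stronger signal means you can simply scale up. Poor recovery, or corrected values that rise with dilution, indicates inhibition, so remove all the methanol and use the least dilution that restores recovery.

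If untransfected cells read well but both transfected samples remain low at the same input, check an empty vector control. Low values there suggest transfection stress, so reduce the DNA and reagent. Otherwise, check which mutant you have. Regulatory mutants such as the allosteric mutant D137A can look inactive as purified proteins yet partly deplete dNTPs when overexpressed. This varies between labs, so compare yours at matched expression with a catalytic-site mutant such as D207N, a safer control that should read near empty vector.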